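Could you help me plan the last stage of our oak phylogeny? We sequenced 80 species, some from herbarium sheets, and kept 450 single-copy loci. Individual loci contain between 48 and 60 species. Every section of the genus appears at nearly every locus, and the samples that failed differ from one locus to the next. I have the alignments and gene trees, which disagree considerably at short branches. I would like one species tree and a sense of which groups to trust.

Hybrid weighted ASTRAL, the usual choice, suits your data. Its advantage over unweighted ASTRAL-III can reverse when scattered absences reach roughly 80% per gene, and then I would suggest Asteroid and unweighted ASTER alongside ASTRAL-III. Your loci lack only 25–40% of the species, well inside the range where weighting pays off. They also span the sections, so the preference for support-weighted ASTRID with clade-restricted loci does not apply.

First, record each locus's missing fraction, (80 − species present)/80, together with its coverage of the sections. That table documents your choice of method.

Second, calculate aBayes supports for the gene trees from their alignments. These tend to make better weights than bootstrap or SH-like values. Keep the branch lengths and leave weak branches uncollapsed, since the method discounts unreliable quartets itself.

Third, transform each support s to (3s − 1)/2, so that one third becomes zero and one stays one. Make sure this happens only once, whether in your script or in the program.

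Fourth, run hybrid weighted ASTRAL on all 450 trees and take the result as your main estimate.

Fifth, get a second opinion from support-weighted ASTRID, which is roughly a hundred times faster. It sums supports along the path between two species, counting terminal branches as one, and averages over genes containing both. It then imputes unobserved pairs and builds a balanced minimum evolution tree. Keep it as a cross-check, because it lacks statistical consistency under random deletion.

Finally, mark any clades on which the two trees disagree, and describe them as uncertain. The percentage boundaries are approximate, but you are far enough from the unsettled 60–80% range that a custom simulation is unnecessary for choosing a method.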